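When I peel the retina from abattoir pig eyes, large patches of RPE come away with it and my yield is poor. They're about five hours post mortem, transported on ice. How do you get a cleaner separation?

Try loosening the retina before you peel. Remove the anterior segment and vitreous, fill the eyecup with calcium- and magnesium-free PBS containing about 1 mM EDTA, and leave it at 37°C for 15 to 30 minutes.

- Once the retina wrinkles, float it off from the edge with gentle pipetting and snip it at the optic nerve.
- Check early, since prolonged EDTA loosens RPE too.
- Then harvest with 0.25% trypsin for about 30 minutes at 37°C.

Five hours is usually workable, but keep the eyes dark and off direct ice, and ask for them to be removed before scalding. If patches still lift, try fresher eyes, and salvage the stuck RPE by shaking those retinas gently in buffer and picking out the pigmented sheets.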